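**Interpreting exclusion tests**

An all-or-nothing requirement makes lopsided errors when some true cases cannot meet it.

Proteins in a membrane complex are one example. Capturing one may bring down its partner, while capturing the partner fails to return the first, possibly because the complex comes apart during handling. Demanding success both ways removes real members from the list.

Mutation searches are another. When cells fail only at high temperature, it is tempting to consider only altered versions of essential proteins. That excludes cells entirely missing a protein needed only in the heat. In both examples, the candidates that would expose the rule are the ones it removes.

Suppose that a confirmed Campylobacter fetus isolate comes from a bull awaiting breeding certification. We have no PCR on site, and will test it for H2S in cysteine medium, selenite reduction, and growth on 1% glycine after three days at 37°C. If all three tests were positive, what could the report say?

Only one of these observations would exclude subsp. venerealis altogether, and it assumes that every strain behaves typically. Inhibition by glycine stands where two-way capture and essentiality stood. The overlooked member is a tolerant strain of biovar intermedius, which shares both other reactions with subsp. fetus. An infected bull might be cleared.

Unlike the gene filter, this criterion is moved rather than dropped, because it still separates most strains. Venerealis can tolerate up to 1.1%, so growth at 1% leaves the subspecies open.

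1. Report "C. fetus, subspecies undetermined; venerealis not excluded".
2. Retest in duplicate across 1.1%, for example at 0, 1.0, 1.1, 1.2, 1.3 and 1.5%.
3. Verify the cutoff on our medium with genetically typed fetus, venerealis and intermedius.
4. Require clear growth above 1.1% for presumptive fetus.
5. Since certification is at stake, obtain genetic confirmation whichever way the plates read.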